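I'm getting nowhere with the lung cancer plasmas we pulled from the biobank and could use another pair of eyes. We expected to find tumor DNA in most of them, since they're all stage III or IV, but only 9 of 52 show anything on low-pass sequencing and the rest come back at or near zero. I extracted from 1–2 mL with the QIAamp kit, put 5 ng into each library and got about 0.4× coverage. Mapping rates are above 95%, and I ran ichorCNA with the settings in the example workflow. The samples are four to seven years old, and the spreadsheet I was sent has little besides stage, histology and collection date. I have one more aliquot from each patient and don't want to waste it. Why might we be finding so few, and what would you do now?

Most likely, many of these samples contain tumor DNA below ichorCNA's limit of roughly 3%. That is common in lung cancer, especially stage III and adenocarcinoma, although 9 of 52 is on the low side. Your input, coverage and mapping are fine.

Leave the second aliquots frozen and check these, in order:

- Blood may have been drawn during treatment or after surgery, when levels fall sharply. Ask the biobank for treatment dates, and see whether your positives cluster in stage IV or small cell disease.
- Delayed spinning may have diluted the tumor DNA with leukocyte DNA, which matters more than freezer age. Ask about tube type and processing, and run leftover extract on a TapeStation. Size selection helps if long DNA dominates.
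- The example settings can miss low fractions. Rerun with normal starts of 0.95, 0.99, 0.995 and 0.999, ploidy 2, maxCN 3, autosomes only and no subclones, ideally with similarly prepared healthy controls.

Also try keeping only 90–150 bp fragments if your reads are paired. This enriches tumor signal, but costs reads and inflates the fractions.

For samples that stay negative, deeper low-pass sequencing will add little. I'd respin the remaining plasma at 16,000 g for 10 minutes and put the entire extract into a UMI lung panel, or ddPCR if the tissue mutation is known. Pilot eight pretreatment samples first, including two positives.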